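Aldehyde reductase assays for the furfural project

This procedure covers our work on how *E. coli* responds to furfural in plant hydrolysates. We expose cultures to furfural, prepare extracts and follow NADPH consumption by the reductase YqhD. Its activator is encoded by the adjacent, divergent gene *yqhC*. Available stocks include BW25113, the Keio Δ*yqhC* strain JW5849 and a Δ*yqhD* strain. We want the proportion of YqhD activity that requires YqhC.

Map what the library deletion removed, and rebuild it before measuring dependence. JW5849 also lacks the start of *yqhD*, so its activity would be low even if YqhC did nothing.

1. Find the construction primers' homology arms in BW25113 and review both strands between them. Library designs follow older gene boundaries, which can intrude on neighbors.
2. Label JW5849 results as a combined disruption. Excising its cassette cannot return the lost DNA.
3. Delete a segment within *yqhC*, preserving the intergenic region, and sequence the junctions. If control boundaries are uncertain, start one version just after the start codon and another farther in. Disagreement suggests a local effect or residual YqhC function.
4. Assay these beside the parent, Δ*yqhD*, a knockout of the co-regulated *dkgA* and an unrelated cassette carrier, to assess other reductases and the marker.
5. Calculate (parent − rebuilt mutant) / (parent − Δ*yqhD*), which assumes equal background activity.
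6. Add back *yqhC* alone, which should rescue only a clean deletion.

The last two steps rest on general genetic reasoning. The size of the bias is unmeasured, so include JW5849 to see it for yourself.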